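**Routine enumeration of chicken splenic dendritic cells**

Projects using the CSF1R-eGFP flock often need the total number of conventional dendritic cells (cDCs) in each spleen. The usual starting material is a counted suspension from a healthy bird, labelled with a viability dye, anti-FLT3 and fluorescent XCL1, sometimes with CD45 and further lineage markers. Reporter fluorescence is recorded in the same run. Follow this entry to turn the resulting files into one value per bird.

The green signal reports a transgene, which is an incomplete guide to CSF1R protein. Expect an initial eGFP gate to lose about a fifth of cDCs, all with normal surface CSF1R. A bright-only gate loses more.

1. Remove any eGFP gate and acquire without an eGFP threshold, so that reporter-negative cells remain available.
2. Select broad leukocyte scatter, singlets and viable cells, because dead cells bind XCL1 nonspecifically. Add CD45 if stained.
3. Display FLT3 against XCL1 for every remaining cell. The FLT3-high XCR1-positive cluster is the total cDC population.
4. Bound XCR1 with a fluorescence-minus-one control and FLT3 at the base of the bright cluster, since weaker FLT3 staining includes other cells.
5. Report (cluster events ÷ live singlet events) × viable cells recovered, which scales the sample to its preparation.
6. Record the eGFP split against a non-transgenic control, keeping both fractions in the total. Do this for every bird, because evidence for the usual proportion is limited.
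7. Where possible, confirm identity by checking that both fractions are MHCII-high and lack MRC1L-B, CD3 and Bu-1.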